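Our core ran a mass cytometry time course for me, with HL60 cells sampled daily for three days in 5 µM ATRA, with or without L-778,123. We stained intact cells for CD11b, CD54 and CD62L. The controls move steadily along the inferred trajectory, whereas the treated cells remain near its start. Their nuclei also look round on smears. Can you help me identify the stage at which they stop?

Measure granulocytic mRNAs before assigning any stage. All three antibodies report proteins at the cell surface, and continuous L-778,123 impairs their appearance there even as differentiation advances. Disrupted trafficking is the likely explanation, though it is unproven. The drug also prevents lobulation, so your smears cannot settle the matter.

Collect Day 3 RNA from both conditions, plus untreated and drug-only cultures, and assay ITGAM, ITGB2 and JAML by RT-qPCR. Check that your reference holds steady across conditions. Subtract its Ct from each target's, subtract the corresponding untreated value, and convert the resulting ΔΔCt with 2^(−ΔΔCt). An ATRA-like rise, well beyond both added controls, means the program is running despite the cells' position on your trajectory.

Then confirm with a pulse. Give ATRA with drug or vehicle for 24 hours, wash everything out, and repeat your panel on Day 3 alongside a respiratory burst assay. Expect markers and burst to emerge while the drug-exposed nuclei stay round. Look for an arrest stage only if living cells also fail to induce the RNAs.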